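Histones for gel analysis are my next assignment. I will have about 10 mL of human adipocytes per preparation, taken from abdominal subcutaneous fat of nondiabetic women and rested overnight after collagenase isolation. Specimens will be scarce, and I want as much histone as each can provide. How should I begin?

I'll begin with acid on whole cells. Compared with first pelleting nuclei through sucrose/NP-40, which yields erratically, this doubles or triples the protein. Gel staining puts it near two-thirds histone, and I keep essentially all H3 and most H2B.

The order matters most. I'll homogenize drained cells in 0.33 M sulfuric acid, then spin gently and lift off the oil. I'll rotate the pellet and aqueous layer together for 2 hours at 4°C, ultracentrifuge, and precipitate the supernatant with 25% trichloroacetic acid. I'm leaving nuclear isolation out.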